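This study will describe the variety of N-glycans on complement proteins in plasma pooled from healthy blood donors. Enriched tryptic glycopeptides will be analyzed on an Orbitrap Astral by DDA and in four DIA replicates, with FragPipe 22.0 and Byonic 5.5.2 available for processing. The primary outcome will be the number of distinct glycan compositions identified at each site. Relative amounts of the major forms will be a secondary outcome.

A quick count from the default glyco-N-DIA workflow would understate glycan variety, because almost half of the glycopeptides identified by DDA never enter its library. The primary outcome will therefore come from searching DIA directly in Byonic, which approximately doubles unique matches per run while missing some 40% of library hits.

Acquisition will span m/z 955–1655 in 3 Th windows at 30% normalized collision energy. The search will use a plasma protein database, at most two MS1-derived precursors per scan, and precursor and fragment tolerances of 10 and 20 ppm. Each run will be filtered to a 1% peptide false discovery rate, and counted forms must appear in at least two replicates. Because this does not validate glycans, key complement assignments will undergo review of Y ions and monoisotopic peaks.

Before quantification, we will measure library retention by comparing unique peptide-glycan pairs in the DDA results and the library at identical confidence thresholds. The secondary outcome will use the abundant forms that the library matches in DIA, and will be reported as covering that subset.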